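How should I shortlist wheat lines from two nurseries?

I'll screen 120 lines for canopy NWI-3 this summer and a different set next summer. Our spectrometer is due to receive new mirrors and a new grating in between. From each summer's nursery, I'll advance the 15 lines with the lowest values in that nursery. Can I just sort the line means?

Yes, you can. Changing both mirrors and grating does offset wheat NWI-3, according to a passing report on one model. If you were pooling absolute values across summers, you would need both setups to read the same plots simultaneously, with any correction checked on other plots, even with white referencing.

Your lines, however, compete only against others measured with the same setup. Adding a shared offset to every value leaves their order unchanged. Calculate (R970 − R880)/(R970 + R880), sort the line means within each nursery, and advance your 15 without correction.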